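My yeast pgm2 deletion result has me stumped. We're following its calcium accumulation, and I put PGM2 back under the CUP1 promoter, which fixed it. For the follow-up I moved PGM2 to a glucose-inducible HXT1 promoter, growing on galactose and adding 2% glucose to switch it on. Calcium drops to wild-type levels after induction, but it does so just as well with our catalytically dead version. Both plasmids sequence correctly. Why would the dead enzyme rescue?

The glucose is almost certainly doing the rescuing. The pgm2 calcium phenotype arises on galactose, where glucose-1-phosphate accumulates relative to glucose-6-phosphate. Adding glucose supplies glucose-6-phosphate directly and shuts down galactose utilisation, bypassing the need for Pgm2.

1. Give the empty-vector deletion strain the same 2% glucose addition. An equal calcium drop confirms the bypass.
2. Put both alleles under CUP1 and stay on galactose, using your previous copper dose in every culture, including empty vector. If CUP1 is too leaky for timed induction, use the estradiol-inducible Z3EV system.
3. Check by western blot that both proteins accumulate similarly.

Only if the dead version still rescues on galactose alone would I assay extracts for residual phosphoglucomutase activity, using empty vector to measure the Pgm1 background.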